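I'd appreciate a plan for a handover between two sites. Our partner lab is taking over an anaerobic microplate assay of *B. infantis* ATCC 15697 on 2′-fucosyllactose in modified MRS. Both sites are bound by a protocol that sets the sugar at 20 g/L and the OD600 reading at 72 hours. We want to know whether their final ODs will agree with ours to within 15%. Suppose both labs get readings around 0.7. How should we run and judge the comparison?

Run it at 20 g/L, exactly as the protocol says.

That concentration causes trouble when someone uses it to grade a strain's attainable growth. ATCC 15697 peaks at 4–8 g/L in modified MRS, and a reading at 20 g/L falls short of that peak by nearly half. Your protocol fixes the concentration, though, and you are asking whether two labs get the same answer under it. Readings at a different optimum would not settle that, so you need no concentration series.

1. Agree on the acceptance rule beforehand. For example, require the 90% confidence interval for the ratio of their mean OD to yours to lie between 0.85 and 1.15.

2. Share one freezer lot, one sugar lot and one batch of medium ingredients, so that differences in materials don't obscure the comparison.

3. Match plate type, well volume, sealing and starting density. Read a common turbidity standard at both sites, since instruments can give different ODs for the same suspension.

4. Schedule independent runs on several days at each lab, using your usual run-to-run variation to choose how many. Include medium blanks and inoculated sugar-free controls on every plate.

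5. At 72 hours, resuspend and read. If dilution is needed to stay in the linear range, do it the same way at both sites.

6. Subtract blanks and average replicate wells to give one value per run. Calculate the ratio of the site means and its interval from those values.

Readings around 0.7 at both labs would be just the agreement you want, with the interval showing whether it is precise enough. If the controls pass and the interval lies within your limits, record the results as OD600 at 20 g/L and approve the handover.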